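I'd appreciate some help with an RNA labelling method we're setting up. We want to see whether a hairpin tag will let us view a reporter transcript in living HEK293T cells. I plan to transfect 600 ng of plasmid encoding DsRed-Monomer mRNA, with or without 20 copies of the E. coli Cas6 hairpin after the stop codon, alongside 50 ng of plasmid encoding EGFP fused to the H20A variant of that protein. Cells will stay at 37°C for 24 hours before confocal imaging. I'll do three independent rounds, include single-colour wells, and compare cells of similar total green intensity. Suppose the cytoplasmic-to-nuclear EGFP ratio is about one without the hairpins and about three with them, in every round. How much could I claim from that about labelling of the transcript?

Let's start with where the probe can go. At roughly 50 kDa, our fusion can slowly cross nuclear pores, which fits a ratio near one. Binding to an exported mRNA would hold it in the cytoplasm. Since we match total green intensity and change only the hairpins, a shift to three fits that mechanism well.

Could H20A still cut the RNA, leaving us watching bound fragments? Cas6 does hold on to its product, so we should consider it. But we have removed a key catalytic histidine, and cutting would have to affect much of the bound RNA within its lifetime to change our reading. A released hairpin would also add only about 10 to 20 kDa to the probe, making it a much poorer cytoplasmic anchor than an mRNA. Extensive cleavage is therefore an unlikely explanation. Retained DsRed expression in the tagged wells would add reassurance, since cutting would separate the coding region from its poly(A) tail.

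We can claim that the probe is recruited in a hairpin-dependent way and labels the tagged transcript population in living cells, mainly in the cytoplasm. The ratio doesn't establish single-molecule detection, copy number or unchanged RNA behaviour, but it supports the labelling we set out to test.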